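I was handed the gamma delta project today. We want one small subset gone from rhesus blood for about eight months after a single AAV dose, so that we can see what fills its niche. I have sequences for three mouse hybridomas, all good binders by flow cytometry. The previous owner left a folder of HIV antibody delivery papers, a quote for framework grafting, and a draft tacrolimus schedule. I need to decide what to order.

I will pilot an ungrafted chimera first, without tacrolimus. That folder describes extraordinarily mutated antibodies, so it could badly overpredict rejection of mine. Mouse origin alone need not prevent lasting depletion. Besides, grafting might weaken binding, and tacrolimus would alter my T cells.

I'll order the clone nearest germline on rhesus IgG1-LS, in AAV9 with three miR-142 target sites, for intramuscular dosing of seronegative animals. The precedent is slim, so I'll track serum antibody, anti-drug antibodies and cell counts. I'll revisit grafting if rising anti-drug antibodies accompany vanishing antibody and rebounding cells.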